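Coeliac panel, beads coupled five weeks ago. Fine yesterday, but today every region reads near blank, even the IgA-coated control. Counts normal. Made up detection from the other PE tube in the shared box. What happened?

The other PE tube is almost certainly the culprit, most likely because it's a different conjugate, such as anti-IgG or streptavidin-PE. Your IgA-coated control needs only working detection and a working reader, and five-week-old beads wouldn't all fail overnight.

Check in this order:

1. Read the label. You need anti-human IgA-PE, or streptavidin-PE if you use a biotinylated anti-IgA first. Check the concentration too, since you may have diluted someone's working stock.
2. If the label is right, suspect a tube damaged by freezing or light, or a slip making it up. Incubate beads with fresh dilutions of yesterday's tube (or a new vial) and today's for your usual detection time, then wash and read the IgA control. No serum is needed. If only yesterday's works, it's the tube. If both work, it was today's preparation.
3. If neither works, run the instrument's verification beads. Counting doesn't depend on the reporter channel, so that can fail while counts stay normal. Recalibrate if verification fails, and call service if it persists.

Keep today's plate cold and dark. If enough beads remain, washing and adding the correct detection may recover the signal, though I'd rerun anything you're reporting. Afterwards, keep your own labelled tube outside the shared box.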